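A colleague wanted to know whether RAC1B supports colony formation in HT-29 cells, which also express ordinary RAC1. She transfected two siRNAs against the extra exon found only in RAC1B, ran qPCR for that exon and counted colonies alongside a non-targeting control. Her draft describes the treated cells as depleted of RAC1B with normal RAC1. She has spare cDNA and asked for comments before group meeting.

Ordinary RAC1 was never measured, so its "normal" level rests on sequence alone. An siRNA matching one isoform often moves the others reproducibly, upward or downward depending on the siRNA. The shift is usually smaller than the target's, but it could still affect colonies. The cause is unsettled and few genes have been examined, so she needs her own measurements.

She should first assay the spare cDNA for the exon-skipping junction and a shared region. For each siRNA, she should use 2^(−ΔΔCt) to obtain RAC1B (T) and ordinary RAC1 (S), then report T, S and T/S.

Next she should extend to four separate siRNAs and three independent transfections, adding a second control transfection and a pool against both forms. A recurring shift larger than control variation is real. It does not disqualify an siRNA, provided RAC1B falls absolutely and relative to RAC1. Similar falls mean whole-gene knockdown.

Her claim will be strongest if a colony defect persists whichever way RAC1 moves and differs from the effect of targeting ordinary RAC1. Otherwise, sibling changes and off-target effects remain possible.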